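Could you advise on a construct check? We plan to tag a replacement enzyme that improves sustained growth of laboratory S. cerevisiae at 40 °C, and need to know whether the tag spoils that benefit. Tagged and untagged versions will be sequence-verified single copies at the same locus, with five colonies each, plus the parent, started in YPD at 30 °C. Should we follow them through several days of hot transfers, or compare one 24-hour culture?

The usual objection would be copy number or insertion site, but single copies at one locus dispose of that. I'd look instead at how recently your cells will have changed surroundings. A culture's earlier life can go on shaping its behaviour under perfectly uniform assay conditions. Unpurified heart cells made from stem cells, if replated after roughly three weeks, tend to conduct poorly even after recovery, and nobody knows why.

For you, the relevant past is the 30 °C starter. A heat-tolerant strain can be indistinguishable from its parent for a day or two after warming, possibly because both are still using enzymes and membranes made earlier. A ruined enzyme and a working one could therefore give equal densities, and you might approve a tag that destroys the benefit.

Go with the transfers, for all three strains. Inoculate each lineage into 20 mL of YPD at OD600 0.1 and shake at 40 °C. Read the density every 24 hours and return it to 0.1 in fresh medium, for about seven passages or until the readings level off, whichever is later. Average the last three within each lineage. Confirm that the untagged strain now beats the parent, and then measure how much of that lead the tagged strain keeps.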